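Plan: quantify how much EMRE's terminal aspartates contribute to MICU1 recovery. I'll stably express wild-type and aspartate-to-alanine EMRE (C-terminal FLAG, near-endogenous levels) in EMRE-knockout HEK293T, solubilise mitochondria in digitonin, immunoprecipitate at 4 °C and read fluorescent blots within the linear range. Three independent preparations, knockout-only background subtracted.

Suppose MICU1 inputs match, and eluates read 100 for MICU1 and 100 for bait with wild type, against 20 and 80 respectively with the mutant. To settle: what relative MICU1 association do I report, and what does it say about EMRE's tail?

A co-immunoprecipitation recovers MICU1 in proportion to both the amount of EMRE captured and how much MICU1 stays with it through the washes. With matched inputs, background subtracted and signals in the linear range, dividing MICU1 by bait isolates the second quantity. Wild type gives 100/100 = 1.00 and the mutant gives 20/80 = 0.25.

Could FLAG, a charged tag right beside the residues under test, be disturbing the complex? If it seriously blocked assembly, tagged wild type would bring down little MICU1, yet it gives clear recovery over the knockout background at near-endogenous expression. Both constructs also carry the same tag, so the difference between them follows the substitutions. If anything, FLAG's own aspartates might partly stand in for the missing ones, which would narrow the gap. The tag is therefore an unlikely explanation for a fourfold loss.

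I'll report that **the mutant retains 25% of wild-type MICU1 association per unit of recovered EMRE, a 75% reduction**, calculating the ratio within each of the three preparations and giving the mean and spread. The raw 80% drop slightly overstates the effect because less mutant bait was captured.

The terminal aspartates thus make a major contribution to recruiting or retaining MICU1 in EMRE-containing complexes in digitonin, although some association survives without them.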